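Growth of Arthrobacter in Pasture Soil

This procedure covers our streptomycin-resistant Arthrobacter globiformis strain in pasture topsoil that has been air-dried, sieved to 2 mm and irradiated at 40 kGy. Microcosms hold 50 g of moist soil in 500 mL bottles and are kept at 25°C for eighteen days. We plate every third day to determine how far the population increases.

1. Rewet, incubate and repeatedly plate soil from each delivery, reading plates for a week or more. Irradiation can spare cells too scarce to detect until they multiply, and evidence on how often is sparse.
2. If growth appears, autoclave every loaded bottle at 123°C for 20 minutes within a few days of use, then recheck. Survivors can compete with Arthrobacter, and uniform heating keeps the soil chemistry comparable.
3. Always leave three bottles uninoculated, handle them identically and plate them at every sampling through day 18, noting the detection limit. An early blank cannot exclude later regrowth.
4. Inoculate the others with washed cells and sample from day zero to the plateau, so growth is measured against actual recovery.
5. Spread samples on plain and streptomycin agar, because plain agar alone would count survivors as Arthrobacter. Control soil must yield nothing on streptomycin.
6. Compute net doublings as log2(fN/N0), so only verified cells contribute. Here N is the total, f the confirmed share and N0 the starting Arthrobacter count, with counts per gram of dry soil.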